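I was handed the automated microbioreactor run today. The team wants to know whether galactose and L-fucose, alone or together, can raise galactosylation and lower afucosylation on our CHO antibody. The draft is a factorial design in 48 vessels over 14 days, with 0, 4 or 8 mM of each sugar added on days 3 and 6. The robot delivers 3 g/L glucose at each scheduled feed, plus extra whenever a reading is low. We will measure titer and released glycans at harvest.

Each glucose feed is about 17 mM, so even the top dose of test sugar is small beside the glucose delivered over the run. Such additions can look inactive when the same sugar would work as a substantial share of the feed. Close agreement between vessels would not warn me.

I will make the factor the fraction replaced, f, by mass. If S is the normal glucose per feed, the robot should give f × S of test sugar and (1 − f) × S of glucose. At 15 mL, S is 45 mg, so one third means 15 mg fucose and 30 mg glucose. Dividing by stocks of 100 and 300 mg/mL gives 150 and 100 µL. The mixture goes in at every sugar feed from day 4, and controls get glucose alone.

My levels will be 10, 21, 42 and 83% for galactose and 8, 17, 33 and 67% for fucose, with combinations below about 85% in total.

Automatic top-ups would change those ratios, so I will disable them and follow residual glucose, viability and osmolality. If glucose runs out, I will reduce f. Fucose supplies little energy.

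Fucose can also lower high-mannose glycans, so I will subtract those from total afucosylated glycans to get complex afucosylation, then normalize to controls. I want the lowest fraction giving a useful shift at acceptable titer. For fucose that is probably mid-range, since high levels can cost about a fifth of the titer.

Other labs report mixed outcomes, and not every sugar benefits. Glucose competition is also unproven, since dose and timing could explain the advantage. I will check with vessels given the same test sugar dose and schedule over full glucose. Finally, I will confirm hits with our production line in pH-controlled bioreactors, because effect sizes depend on the line and culture system.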